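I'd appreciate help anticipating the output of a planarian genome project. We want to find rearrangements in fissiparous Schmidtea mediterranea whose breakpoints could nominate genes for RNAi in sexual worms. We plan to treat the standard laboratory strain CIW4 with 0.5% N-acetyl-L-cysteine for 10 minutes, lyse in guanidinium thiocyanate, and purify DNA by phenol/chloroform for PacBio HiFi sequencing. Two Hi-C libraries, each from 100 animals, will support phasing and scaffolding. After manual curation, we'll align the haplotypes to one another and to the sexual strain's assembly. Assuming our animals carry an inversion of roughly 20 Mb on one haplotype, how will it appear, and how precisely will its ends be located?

Detecting a heterozygous inversion depends first on keeping the haplotypes apart. A phasing or scaffolding error could erase the inversion or create a false one. However, CIW4 is clonal, so pooling 100 animals still samples essentially two haplotypes, and HiFi reads with Hi-C should separate them. A 20 Mb event is far above Hi-C resolution, and a wrongly oriented block would leave conspicuous contact errors during curation.

Repeats are the more relevant limit on precision. This genome is AT-rich and highly repetitive, and inversions often end in repeats. HiFi reads of roughly 15 to 20 kb will span many of these, but not the longest retroelements or tandem arrays. Such a repeat would blur an endpoint without hiding the inversion.

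The inversion might also have arisen during laboratory culture. That would matter for claims about wild populations or the origin of asexuality, but it changes neither its appearance in these animals nor the ability to test nearby genes by RNAi.

The expected result is therefore a roughly 20 Mb segment of reversed slope in the dot plot between haplotypes. Against the sexual assembly, one haplotype should be reversed and the other collinear, provided that reference has the standard arrangement there. Hi-C reads from both haplotypes mapped to a single one should give a butterfly pattern linking the two breakpoints, which should disappear when phased reads are mapped to their own assembly. Hi-C alone should place the ends within roughly tens of kilobases. Where contigs and individual HiFi reads cross the junctions, alignment should narrow them to a few bases in unique sequence, or to the length of any flanking repeat, often a few kilobases. An end in a long array or contig gap can only be assigned to that interval. This should usually suffice to shortlist disrupted or neighbouring genes for RNAi.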